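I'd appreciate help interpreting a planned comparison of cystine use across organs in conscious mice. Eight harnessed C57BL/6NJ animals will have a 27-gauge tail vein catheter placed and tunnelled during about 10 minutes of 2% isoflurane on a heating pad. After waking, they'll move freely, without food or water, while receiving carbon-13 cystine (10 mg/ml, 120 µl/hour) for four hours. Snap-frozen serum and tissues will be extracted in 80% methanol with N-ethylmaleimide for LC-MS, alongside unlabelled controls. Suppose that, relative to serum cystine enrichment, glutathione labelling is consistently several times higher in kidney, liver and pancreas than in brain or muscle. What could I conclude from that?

The infusate concentration catches my eye, because 10 mg/ml is far above cystine's solubility at neutral pH. It will need an acidic or alkaline preparation that stays clear and is tolerated, and any precipitation would reduce the delivered dose. Could that produce your organ ranking? It would have to alter the tracer supply to some organs selectively, whereas all tissues in a mouse share one circulation and you are normalizing to measured serum enrichment. Variation in delivery therefore can't reasonably explain a consistent, severalfold difference.

You could conclude that, over four hours, kidney, liver and pancreas replace a much larger fraction of their glutathione using cysteine derived from circulating cystine than brain or muscle do. That fits their physiology. Kidney and liver turn glutathione over rapidly, and the pancreas takes up amino acids avidly, while muscle turns its glutathione over slowly and the blood-brain barrier limits access to the brain. The unlabelled controls allow correction for natural isotope abundance, and N-ethylmaleimide protects the thiols from oxidation during extraction.

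State the result as fractional labelling under these fasting and infusion conditions. It combines cystine uptake, dilution by other cysteine sources and glutathione turnover, so it isn't an absolute uptake rate. Your tissue cysteine measurements will help to explain the ranking: well-labelled cysteine with poorly labelled glutathione indicates slow glutathione turnover, whereas poor labelling of both points to limited entry or dilution of the precursor.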